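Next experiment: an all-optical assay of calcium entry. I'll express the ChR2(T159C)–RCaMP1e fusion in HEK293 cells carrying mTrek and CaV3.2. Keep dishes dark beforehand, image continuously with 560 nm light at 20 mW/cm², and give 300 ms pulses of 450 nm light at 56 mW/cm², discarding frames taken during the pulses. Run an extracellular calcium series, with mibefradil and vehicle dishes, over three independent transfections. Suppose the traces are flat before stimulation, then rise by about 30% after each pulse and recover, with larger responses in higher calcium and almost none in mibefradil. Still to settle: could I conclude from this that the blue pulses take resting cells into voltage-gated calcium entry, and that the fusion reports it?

Could the imaging light already be stimulating the cells? ChR2 absorbs weakly at 560 nm, and mTrek opposes small depolarising currents. Substantial sustained depolarisation would inactivate CaV3.2, so flat baselines followed by repeatable, recovering responses argue against this mattering.

A blue-light artefact in the indicator would not depend on extracellular calcium or disappear in mibefradil. Direct calcium entry through ChR2 should also persist with the drug, so it contributes little. Discarding pulse frames removes stimulus bleed-through.

Yes, I could conclude that the blue pulses depolarise effectively resting cells and trigger voltage-gated calcium entry through CaV3.2, and that the fusion reports it.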